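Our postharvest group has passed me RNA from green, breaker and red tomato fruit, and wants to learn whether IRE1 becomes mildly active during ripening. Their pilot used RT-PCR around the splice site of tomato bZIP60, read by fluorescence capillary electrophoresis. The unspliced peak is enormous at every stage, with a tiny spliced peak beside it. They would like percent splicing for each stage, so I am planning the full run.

Before comparing stages, I have to know how much of that tiny peak I would get with no splicing at all. In Arabidopsis, PCR over the bZIP60 double hairpin can turn unspliced template into some spliced-size product. I can't assume the same amount in tomato, but if it happens here, a simple rise in bZIP60 expression could pass for IRE1 activation.

First, and most important, I will amplify replicates of tomato genomic DNA with the fruit cDNA, after checking that it gives the same full-length amplicon. It has no spliced molecules, yet it supplies the hairpin that water and no-RT controls lack. Primers, polymerase, cycling and electrophoresis run will be shared, and I will roughly match each stage's unspliced input. If I can get an IRE1-deficient line, its cDNA will cover reverse transcription artifacts too.

Second, I will run template dilutions to find conditions where both peaks are linear. There may be none, and a saturated unspliced peak would exaggerate every percentage.

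Third, if it does saturate, the group gets copies. I will serially dilute in vitro transcribed spliced RNA, starting with about 1 to 1,000 copies, treat it like the fruit RNA, and fit area against copies over the linear range. Copies per microgram are N × D / m − B, where N is read from the curve, D is the cDNA dilution factor, m is micrograms of RNA and B is the genomic background in those units.

Fourth, if both peaks prove linear, I can use molar signals to get f = spliced / (spliced + unspliced), and likewise b for genomic DNA. Percent splicing is 100 × (f − b) / (1 − b). Any third, slower peak is probably heteroduplex, and I will split it equally between the forms.

Finally, my cutoff will be three standard deviations above mean background. DTT-treated tissue must clear it easily, and any deficient line should correct to around zero. Stages below it have no splicing detected above background, though weaker activity remains possible.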